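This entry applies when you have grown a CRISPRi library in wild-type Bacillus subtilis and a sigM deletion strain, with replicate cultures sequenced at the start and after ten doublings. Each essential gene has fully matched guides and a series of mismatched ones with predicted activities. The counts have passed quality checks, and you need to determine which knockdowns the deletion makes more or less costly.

The usual approach is to rank genes by the area between their two fitness curves, which can overlook a very sensitive gene that becomes still more sensitive. Moderate and strong guides drive both strains to the floor, so only the weakest guides show the change, and averaging dilutes it. Add a second score as follows.

1. Calculate each guide's log2 fold change relative to non-targeting controls, confirming that both strains completed equal doublings. Rescale predicted activity, s, to run from 0 to 1.

2. Fit f(s) = B/(1 + exp(−H(s − M))) per gene and strain, where B is the plateau, H the steepness and M the midpoint. Permit negative M and leave f(0) free, since the weakest guides may still repress. Retain flat, heavily depleted curves.

3. Average f_deletion(s) − f_wildtype(s) over s to get the area score.

4. Calculate f_deletion(0) − f_wildtype(0) for every gene. This is the step that recovers the overlooked genes. Without guides near zero, substitute the lowest activity covered in both strains. On either score, negative means the deletion strain suffers more.

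5. Get 95% intervals from a paired bootstrap that includes replicate variation. Accept a candidate if either interval excludes zero, and apply any false discovery correction across both sets of tests.

6. Report the union of the two lists, with direction and detecting score. Never filter the second list by area.

If nearly everything shifts, plot each measure strain against strain and judge genes against the trend, bearing in mind that this can remove real shared effects. If a hit rests on one guide, distrust it: several weak guides with counts above the detection limit should agree. If even the weakest guides saturate in both strains, sample earlier or mark the gene unresolved.

Confirm important hits individually alongside a non-targeting control. A weak guide should distinguish the strains, and a strong one should impair both.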